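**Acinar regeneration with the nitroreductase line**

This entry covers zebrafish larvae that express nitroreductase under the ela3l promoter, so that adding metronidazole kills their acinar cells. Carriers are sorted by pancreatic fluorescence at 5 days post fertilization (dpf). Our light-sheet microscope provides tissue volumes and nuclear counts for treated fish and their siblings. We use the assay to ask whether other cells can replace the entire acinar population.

1. Label untreated larvae with 48-hour EdU pulses at successive ages. Acinar division stays high until about 7 dpf despite bright fluorescence.
2. Begin metronidazole after labeling falls. Earlier, immature cells probably escape by expressing the enzyme late, and their expansion can mask progenitor activity.
3. Pilot exposure lengths and starts on both sides of the fall, because the evidence comes from caspase-8 ablation.
4. Look for EdU-positive acinar nuclei 2–4 days after washout, before recovery conceals a remnant. If they are common, start later, since killing depends on transgene expression.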